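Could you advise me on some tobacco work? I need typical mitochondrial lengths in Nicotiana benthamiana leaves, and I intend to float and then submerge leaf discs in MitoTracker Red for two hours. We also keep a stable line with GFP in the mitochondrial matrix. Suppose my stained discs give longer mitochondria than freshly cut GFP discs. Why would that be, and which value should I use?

That pattern is established in halved Arabidopsis leaves kept dark and still in a nominal 300 µM dye for 2 to 2.5 hours. Tobacco needs its own check. Even in Arabidopsis the reason is unsettled: the dye might bind nonspecifically or disturb membrane potential, or the submerged tissue might lack oxygen. Your two groups would differ in both dye and soaking, so they could not separate these ideas.

Take typical lengths from unstained GFP discs, mounted and imaged in under four minutes with no soak. That works under either explanation.

If you also need the dye, prepare three matched sets from the GFP line: fresh, stained, and identically soaked without dye. Measure them blind, using the dye channel for stained discs and GFP for the others. If the dye-free soak lengthens mitochondria, try a shorter or aerated incubation. If only staining does, try less dye. Retest after either change. Matching soaked sets could both be elongated, so adopt staining only when it agrees with fresh tissue closely enough to exclude any difference you care about.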